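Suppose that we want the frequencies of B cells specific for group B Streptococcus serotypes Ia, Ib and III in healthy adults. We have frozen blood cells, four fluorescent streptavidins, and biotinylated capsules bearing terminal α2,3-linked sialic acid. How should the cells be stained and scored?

Here, binding alone will establish identity. Any such test overcounts if something overlooked during validation also binds. Primers considered specific for one diatom genus, for instance, amplify another in Arctic water and inflate the species list.

In blood, the extra catch is B cells that hold the capsule, probably through sialic acid receptors called Siglecs. They would exaggerate each frequency. Being B cells that bind the polysaccharide itself, they pass dump channels, streptavidin decoys and dual labelling.

After surface staining, pre-block with unlabelled anti-Siglec-9 at 10 µg/mL; 15–20 minutes on ice is a reasonable start. Then stain for 30 minutes on ice, giving each serotype a unique colour pair. Count only cells showing exactly that pair, and report those binding several serotypes separately.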